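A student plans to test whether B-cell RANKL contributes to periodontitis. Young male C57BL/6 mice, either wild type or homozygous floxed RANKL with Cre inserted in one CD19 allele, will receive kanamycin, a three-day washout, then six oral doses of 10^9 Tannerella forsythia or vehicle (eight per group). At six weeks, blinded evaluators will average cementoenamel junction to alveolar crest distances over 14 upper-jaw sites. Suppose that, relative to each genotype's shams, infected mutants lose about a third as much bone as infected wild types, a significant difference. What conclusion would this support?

RANKL drives osteoclast formation, and CD19-Cre deletes the floxed gene selectively in B cells. Comparing infected mice with shams of their own genotype removes baseline differences in the distance from junction to crest, so the result reflects a smaller response to infection.

The mutants also carry loxP sites and have only one working CD19 allele. Could these account for the protection? The loxP sites are placed in noncoding sequence to leave expression intact until recombination. One CD19 copy lowers surface CD19 but supports broadly normal B-cell development and function, unlike loss of both copies. Either change would have to remove about two-thirds of the induced bone loss by itself, which is implausible beside the deletion of a key osteoclast signal. Cre-only littermates would test this formally, but their absence does not overturn the reading.

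The result supports the conclusion that B-cell RANKL contributes substantially to T. forsythia-induced alveolar bone loss in these mice, with the remaining loss plausibly driven by RANKL from other cells, such as T cells and osteoblast-lineage cells.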